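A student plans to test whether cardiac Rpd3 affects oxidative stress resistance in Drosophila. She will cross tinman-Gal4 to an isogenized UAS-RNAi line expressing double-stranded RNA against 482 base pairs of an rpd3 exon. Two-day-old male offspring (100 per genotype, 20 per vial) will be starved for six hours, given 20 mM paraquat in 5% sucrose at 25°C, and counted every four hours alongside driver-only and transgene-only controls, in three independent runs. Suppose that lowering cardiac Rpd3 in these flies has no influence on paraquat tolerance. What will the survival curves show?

The readout is the death of whole flies, which depends on paraquat intake, oxidative defences and general vigour. If cardiac Rpd3 is irrelevant, the curves can separate only if something else differs between genotypes.

One candidate is off-target silencing. The 482-base-pair RNA is diced into many short fragments, and neither control produces them in quantity, so such an effect would look like an rpd3 phenotype. However, a fragment would have to match another transcript closely, suppress it substantially in the small tinman-expressing cell population, and thereby alter whole-animal survival. That combination is possible but unlikely, and nothing given suggests repeats or a troublesome match.

Genetic background or the insertions could also affect tolerance. The isogenized line and the two single-transgene controls address this reasonably well, provided the controls are crossed to the matching background. Age, sex and starvation are the same throughout.

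The curves should therefore overlap within ordinary vial and run variation, with all three genotypes dying over roughly one to a few days and no reproducible shift in median survival. An independent, non-overlapping RNAi line would be worthwhile if a difference appeared, but none is expected here.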